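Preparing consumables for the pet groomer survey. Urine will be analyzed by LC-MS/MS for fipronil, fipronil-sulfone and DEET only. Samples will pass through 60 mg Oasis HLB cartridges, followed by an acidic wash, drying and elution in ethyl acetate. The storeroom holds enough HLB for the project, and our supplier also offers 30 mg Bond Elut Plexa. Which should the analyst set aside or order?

Extraction recovery belongs to each pairing of analyte and sorbent under a given protocol, so the target list governs this choice.

1. Read that list for compounds that make the cartridge matter. In this type of urine extraction, HLB does much worse with 4′-hydroxy-3-phenoxybenzoic acid, bisphenol S, diphenyl phosphate and perfluorooctanoic acid, while Plexa loses most 5-hydroxy-imidacloprid. An unfamiliar addition would also call for testing both. Fipronil, fipronil-sulfone and DEET show no sharp difference between them, so a purchase would gain little.

2. Include the normal blanks and recovery controls to document performance. Spike three urine aliquots before extraction and three eluates before evaporation, then express the first mean area as a percentage of the second.

3. Make the usual comparison of spiked extract with solvent standard before setting control concentrations. Urine can suppress ionization even after an efficient extraction.

4. Reserve the HLB in the storeroom, since it suits all three targets, and run the survey with the standard procedure.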